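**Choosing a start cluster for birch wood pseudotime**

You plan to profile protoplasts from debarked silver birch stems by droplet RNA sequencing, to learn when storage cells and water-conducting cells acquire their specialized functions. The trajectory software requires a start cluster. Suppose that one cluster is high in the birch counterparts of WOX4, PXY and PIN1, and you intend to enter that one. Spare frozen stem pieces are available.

**Possible problem:** In poplar xylem, a cluster with these markers may be ray parenchyma, so rooting there can invert the ray lineage. Findings vary among laboratories and the swap is not established in birch, so examine your cluster before entering it.

**Check first:** Score photosynthesis genes, meristem-initiation genes and ANT relative to the remaining clusters.

- If photosynthesis alone is elevated, label the cluster putative ray and reject it as the start.
- If meristem genes are elevated and photosynthesis is low, retain it as a candidate, even if ANT is missing.
- With any other pattern, subcluster and leave off arrows until you have references that cover cambium.

**First remedy to try:** Identify the clusters using cells of known anatomy.

1. Cryosection the spare stems at 16 micrometers and dehydrate in 99.5% ethanol.
2. Laser-microdissect fibers from transverse sections, and pitted vessels and central rays from tangential ones. Take one type per slide, within 30 minutes.
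3. Gather three replicates per type, each about 1.6 square millimeters, budgeting roughly sixfold more time for rays. Amplify and sequence the mRNA.
4. Calculate Pearson correlations between each cell's UMI counts and each reference's mean TPM.
5. Count the genes upregulated both in a cluster, against all other cells, and in a reference, against the other two. Require adjusted P below 0.05, at least twofold enrichment and reference mean TPM above 4. Name clusters where counts and correlations agree.
6. Look for the pattern expected in poplar: photosynthesis genes in rays, the most abundant expansin in vessels, and secondary-wall genes, especially monolignol genes, in fibers. Moderate monolignol expression is compatible with rays.

**Setting the start:** If you cannot run the check, keep the trajectory unrooted. Otherwise, seek separate ray and fusiform origins at the peaks of meristem-initiation expression, with cellulose and hemicellulose genes climbing toward vessels and fibers. Compare that order with expression across serial sections, and report it as your proposed direction.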